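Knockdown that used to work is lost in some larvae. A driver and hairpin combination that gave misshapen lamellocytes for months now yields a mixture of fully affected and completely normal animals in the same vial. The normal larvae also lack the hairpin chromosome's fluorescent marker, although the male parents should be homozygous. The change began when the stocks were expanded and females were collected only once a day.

The likeliest cause is that some of the females are not virgins. At 25°C they can begin mating about eight hours after eclosion, so a daily collection includes females already mated to their brothers. Those offspring carry the driver but no hairpin, which explains both the normal lamellocytes and the missing marker. A weakened hairpin would leave the marker in place.

1. Test the females first. Hold 20 or so from a daily collection in individual vials without males for four to five days. Virgins can lay eggs, but any larvae prove prior mating.
2. Reset the crosses with true virgins. Clear the bottles of every adult, then collect within six to eight hours at 25°C, or within about 16 hours overnight at 18°C. If only one collection a day is possible, take just the pale, soft females with a visible meconium, or isolate dark female pupae. Holding each batch for three or four days and discarding vials with larvae catches the mistakes.
3. If verified virgins still give unmarked larvae, check the males. The hairpin stock may carry a floating balancer or have been contaminated during expansion. Screen for the marker and balancer phenotypes, then cross about ten males individually to virgins. A homozygote gives all marked offspring, whereas a heterozygote gives about half. Rebuild the stock from verified homozygotes, or return to a backup from before the expansion.

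In the meantime, the marked larvae are still the right genotype, so you can sort by fluorescence before bleeding and keep working. Don't use their unmarked siblings as controls, since their parentage is uncertain and they may carry two copies of the driver. Any unsorted data gathered since the expansion will underestimate the phenotype and should be repeated. If you need large numbers of virgins routinely, putting a Y chromosome carrying hs-hid into the driver stock lets you kill the males with a larval heat shock.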